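Anyone used to loading drugs into liposomes would assume that heat improves uptake. With niosomes, tiny sacs of surfactant and cholesterol, heating instead lowers the amount of doxorubicin captured. Their membranes already admit it at room temperature, and warmth probably dissipates the gradient that pulls it in.

Someone powdering dried root in a magnetic freezer mill would likewise select top speed. An intermediate rate can grind finer, possibly because the impactor has time to finish each stroke. Running longer at top speed does not close the gap.

In both, for unrelated reasons, the forceful setting lies beyond the productive one.

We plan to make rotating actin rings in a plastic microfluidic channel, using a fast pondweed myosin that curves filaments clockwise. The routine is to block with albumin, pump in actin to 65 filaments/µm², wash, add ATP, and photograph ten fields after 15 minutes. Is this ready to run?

The generous actin load is our equivalent of high heat or top speed. It supplies collisions, but filaments must also escape the streams laid down by pumping, and crowding appears to stabilise such streams. We could photograph ten ringless fields and blame the plastic. Unlike extra grinding, extra waiting may help, though only partly.

Settle the density first. With one fast plant myosin, rings mature in roughly ten minutes at 15 filaments/µm², around where collective motion starts, and higher loads delay and suppress them long before the surface is full. Our motor and channel need their own check.

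1. Prepare channels at about 15, 40 and 65 filaments/µm², trying 2.4 µM filamentous actin for the lowest.
2. Bind without ATP, and wash out free filaments.
3. Add ATP, film for 20 minutes, and count rings from minute ten.
4. Adopt the density giving the most stable rings, testing lower loads if all three keep streaming.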